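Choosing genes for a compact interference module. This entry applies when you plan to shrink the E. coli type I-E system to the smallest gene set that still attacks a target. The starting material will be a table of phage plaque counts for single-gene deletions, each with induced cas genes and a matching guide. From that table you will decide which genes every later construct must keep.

Each count comes from phage spreading through a lawn over repeated infection cycles, and it reliably reveals strong interference. However, a strain lacking Cas6e can give no protection while still cutting target-plasmid transformation about tenfold. Other subunits are untested, so treat their negative rows as unresolved.

1. Retest every plaque-negative deletion beside the parent, because a false "essential" enlarges every later construct.
2. Give the cas6e deletion a terminator-ended guide, so that failed processing does not decide the result.
3. Prepare empty, protospacer-plus-PAM and single-mutation escape plasmids compatible with the guide plasmid. The escape version excludes poor competence and insert effects.
4. Induce before making cells competent, so that Cas proteins are present when DNA arrives.
5. Electroporate 10 ng of each separately, select, and calculate colonies per microgram in at least three repeats. Compare within strains, because competence varies. Expect the parent to drop roughly 100-fold.
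6. Keep genes whose deletion leaves no detectable drop beside a working parent. Mark those whose deletion leaves a target-only drop as candidates for removal, at a cost in strength.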